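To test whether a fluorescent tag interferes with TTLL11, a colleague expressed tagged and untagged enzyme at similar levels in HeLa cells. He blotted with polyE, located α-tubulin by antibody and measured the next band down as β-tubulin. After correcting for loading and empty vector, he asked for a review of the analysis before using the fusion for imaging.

The measured band has not been shown to be β. Qualitative HEK293T blots reveal an unidentified TTLL11 substrate between the tubulins whose glutamylation survives impaired microtubule binding. If HeLa cells share it, a tag that obstructs binding could pass this test despite his corrections. He should resolve the region, add a β-tubulin antibody on the same membrane, and quantify only the matching polyE band, leaving out anything between α and β. A binding-defective I594W lane would help show whether HeLa has that extra band, which should remain as the tubulin signal fades.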